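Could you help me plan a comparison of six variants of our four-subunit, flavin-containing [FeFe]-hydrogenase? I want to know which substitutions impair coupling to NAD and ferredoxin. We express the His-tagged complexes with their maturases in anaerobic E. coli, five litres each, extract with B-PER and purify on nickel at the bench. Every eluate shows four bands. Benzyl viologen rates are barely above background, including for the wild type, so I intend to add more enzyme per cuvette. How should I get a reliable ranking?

First remake the wild type by sonication in buffer containing dithiothreitol (DTT) and flavin mononucleotide (FMN). Detergent extraction can leave a complex like yours purifiable with only a few percent of its activity. Your ranking could then reflect which variants survive extraction, and adding more enzyme would not correct that.

1. Saturate every buffer with nitrogen, and flush pellets, suspensions and extracts with argon. This can suffice without a glovebox.
2. Resuspend each five-litre pellet in 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I.
3. Sonicate at about 20% amplitude, 5 seconds on and 5 seconds off, for 40 minutes overall. Keep the tip submerged and the sample under argon, below 10 °C in ice water. Adjust the time for your probe, stopping when protein release plateaus.
4. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C. Load promptly onto nickel resin equilibrated in the same buffer without FMN.
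5. Measure activity per milligram in extract and eluate. Follow benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer, starting with about 20 µg of purified enzyme, against a nitrogen-saturated control. Confirm with hydrogen evolution from reduced methyl viologen.
6. Check that your resin tolerates dithionite, then compare buffers with and without a fresh addition, since some [FeFe]-hydrogenases reportedly decay faster without it.

The support for this approach is limited to one enzyme, and the damage could come from detergent, oxidation or cofactor loss, so change the buffer and lysis together. You can check your own complex by splitting a pellet between both methods with matched additives.

Once the wild type is active, prepare all six variants identically. Rank them using NAD and ferredoxin, because dye assays cannot establish that coupling.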